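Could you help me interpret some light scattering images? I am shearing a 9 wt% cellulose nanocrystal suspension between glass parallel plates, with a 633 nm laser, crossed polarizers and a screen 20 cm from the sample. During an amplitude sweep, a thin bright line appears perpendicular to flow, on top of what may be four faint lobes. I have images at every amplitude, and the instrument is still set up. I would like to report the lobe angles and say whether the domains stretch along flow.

These images form from light scattered by everything the laser crosses, including the plates and optics. Domains stretched along flow give a perpendicular streak, but the instrument can give one too, even between crossed polarizers. Reading your line directly could exaggerate alignment. Its arrival at high amplitude settles nothing, because plate excursion and sample birefringence also change with strain.

1. Remove the sample and record blanks with your original beam position, polarizers, exposure and gain.
2. Repeat at several angles around a full turn of the lower plate, and preferably the upper plate too. This step matters most. Rotation brings different glass into the beam, so one clean blank can miss the streak.
3. If a blank shows streaks, clean the optics or find a clear plate position, then repeat the sweep.
4. Mask any remaining artifacts. Take the sector widths from the blanks, keep them the same at every amplitude, and treat those pixels as missing. Subtracting one blank will not reliably remove something that changes with plate angle.
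5. For each pixel at distance r from the beam center, calculate θ = arctan(r/L) and q = (4π/λ)sin(θ/2), with L = 20 cm and λ = 0.633 µm. Plot intensity against azimuth in one fixed q band that clears the beam stop and resolves the lobes.
6. Report angles only where all four peaks are reproducible, with opposite pairs about 180° apart and little movement when you modestly change the mask width. Call obscured lobes unresolved.
7. State the control, confirmed artifacts and masked sectors in the caption.

How often instruments produce these streaks is not established, so let your blanks decide. If the line is absent from all of them, survives cleaning and reloading, and follows deformation reproducibly, leave it unmasked and interpret it as micron-scale structure. Alignment of the nanocrystals themselves needs birefringence or X-ray evidence.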